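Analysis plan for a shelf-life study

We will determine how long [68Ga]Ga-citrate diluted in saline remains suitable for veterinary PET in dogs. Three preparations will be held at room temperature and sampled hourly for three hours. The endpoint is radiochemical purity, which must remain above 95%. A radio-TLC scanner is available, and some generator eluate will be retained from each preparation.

The customary assay uses Whatman paper in aqueous acetate, but it could conceal deterioration. Uncomplexed gallium can appear at both Rf 0.2 and Rf 0.95, where it is counted as citrate, making the shelf life look too long.

We will therefore spot a few microlitres on iTLC-SG and develop over 8–10 cm in acetate buffer (1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water). The expected Rf values are 0.1 for free gallium and 0.9 for product.

Because this behaviour is not reported consistently, separate eluate and product controls will precede sampling. Unless the eluate gives one peak near the origin and leaves the product region empty, we will evaluate iTLC-SG in methanol/acetic acid (9:1) instead.

Purity will be the percentage of background- and decay-corrected counts beyond the baseline boundary between the control peaks, around Rf 0.5.

At each time, another iTLC-SG strip will be run in acid-citrate-dextrose solution A. Its origin percentage will be reported as colloid, without further subtraction from purity.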